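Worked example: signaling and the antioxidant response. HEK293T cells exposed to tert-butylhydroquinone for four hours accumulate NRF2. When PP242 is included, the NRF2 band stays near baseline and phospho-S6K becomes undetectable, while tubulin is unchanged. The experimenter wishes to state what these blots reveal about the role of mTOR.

These blots cannot establish mTOR dependence, and neither can NRF2's rapid turnover. In this line, induction can fail under PP242 yet survive Torin1, rapamycin and starvation. Before proposing a mechanism, compare all four with vehicle, measuring induction as normalized NRF2 with activator minus that without. Give most weight to Torin1, a chemically distinct active-site inhibitor, starting at 250 nM and matching PP242's suppression of phospho-S6K and phospho-4E-BP1. A block unique to PP242 is probably off-target, whereas a shared block merits genetic confirmation. Evidence is sparse and laboratories disagree, so verify the pattern with your activator.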